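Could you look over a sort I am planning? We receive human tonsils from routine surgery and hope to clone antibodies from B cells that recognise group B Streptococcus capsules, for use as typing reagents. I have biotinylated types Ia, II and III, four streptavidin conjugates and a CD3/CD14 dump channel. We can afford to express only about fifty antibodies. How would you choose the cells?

Protect those fifty places by blocking Siglec-9 before the baits go in. Your capsules end in α2,3-linked sialic acid, and some B cells appear to capture it with Siglecs, whatever antibody they encode. CD3 and CD14 will not flag them. They also take both colours of a bait and ignore bare streptavidin, so you could clone convincing cells and get useless antibodies.

1. Allocate a different two-colour code to each type, keeping a spare code for background and your detection limit.
2. Make each coloured bait in its own tube, feeding in streptavidin until there are four moles of polysaccharide per mole. Quench with 28 µM biotin, then spin out aggregates for five minutes at 2,500 × g.
3. Give the tonsil cells 20 minutes on ice in PBS with Fc block and viability dye. Wash with PBS containing 0.5% BSA and 2 mM EDTA.
4. Label surface markers for another 20 minutes on ice and wash again.
5. **Add 10 µg/mL unlabelled anti-Siglec-9**, such as MAB1139. There is no established incubation, so begin with 15–20 minutes on ice and no wash.
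6. Hold back a bait-free aliquot. Give the rest baits for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
7. **Sort B cells showing their two code colours and no other bait colour.** Record those binding several types separately, because some may truly cross-react.

The block rests on little evidence, so pilot it on a divided tonsil sample. You want fewer cells binding several types, with the single-type clusters intact. Also pretreat cells for 30 minutes with 100 µg/mL unmodified polysaccharide, which should diminish only the corresponding cluster. Run another type alongside, since free capsule can occupy Siglecs too. Finally, verify that beads coated with each antiserum pick up only the intended bait.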